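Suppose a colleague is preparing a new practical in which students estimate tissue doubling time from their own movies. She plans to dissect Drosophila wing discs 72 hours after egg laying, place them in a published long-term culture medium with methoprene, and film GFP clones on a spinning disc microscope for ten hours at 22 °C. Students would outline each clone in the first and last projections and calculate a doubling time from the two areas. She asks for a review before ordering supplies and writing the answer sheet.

The doubling time will only be useful if the discs keep growing, so the most important change is to the medium. Add adenosine deaminase (ADA), which can be expected to improve long cultures of discs this young. That advice comes from bench experience, and the size of the gain is unknown. Methoprene can come off the order, as it brought no noticeable benefit in such cultures.

The practical should run as follows.

1. Add 41.5 µl of a fresh 10 µg/ml dilution of ADA (Roche 10102105001) to 50 ml of the medium, giving 8.3 ng/ml. Note the lot and specific activity.
2. Twelve hours before dissection, heat shock the larvae for 4 minutes at 37 °C to induce sparse cytosolic GFP clones.
3. Mount the discs in 1 ml of medium between a coverslip and a porous polycarbonate membrane, using spacers about 50 µm thick.
4. Collect stacks with 1 µm steps every 10 minutes at 22 °C.
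5. Have students segment clones in three dimensions and average three consecutive frames for each hourly volume. Disc proper cells are starting to grow taller and narrower at this age, so outlines can understate growth.
6. Have them plot ln(V₂/V₁)/(t₂ − t₁) for every hour, since two endpoints can conceal a plateau. If the rate is steady, divide ln 2 by it to get the doubling time.

If growth levels off in rehearsal, she should test the medium before teaching that the tissue stops by itself. On two days, she should divide sibling discs between ADA and vehicle in one medium batch and compare clone growth at 8–12 hours. She keeps ADA if it does better, and it is optional if both groups thrive. If both stall, she should examine enzyme activity and dose, dissection damage, mounting, light exposure and the base medium.

For the answer sheet, give a volume doubling time of about eight hours as a rough guide to good growth in disc proper clones.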